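When a control pushes harder than the treatment, and in the same direction, the treatment seems to work backwards. Even a gentler push hides part of its effect.

Pharmacologists meet the gentler version when they dissolve anti-infective drugs in DMSO and polyethylene glycol. Those solvents can reduce bacterial growth and inflammation in mice, leaving the drug less to improve. It takes a saline group to expose this. That brings me to the plan you sent.

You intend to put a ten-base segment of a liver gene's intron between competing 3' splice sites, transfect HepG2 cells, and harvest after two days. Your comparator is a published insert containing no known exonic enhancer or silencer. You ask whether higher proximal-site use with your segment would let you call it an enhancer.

Not yet, I'm afraid. Your comparator is the solvent, and you have no saline group. If it lowers proximal use, an inert segment, or even a weaker suppressor, would look like an enhancer.

Inserts chosen by exonic criteria can carry intronic elements that suppress the intron-proximal site, so even a tie could mean two active sequences. Please search yours, junctions and all, for conserved intronic motifs. Then measure six to nine unrelated, similarly screened ten-base controls in triplicate; you need several because some act without a recognisable motif. Set aside and report any that carry a motif and behave accordingly. Call your segment an enhancer in this reporter only if it clearly exceeds the remaining average, given their spread.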